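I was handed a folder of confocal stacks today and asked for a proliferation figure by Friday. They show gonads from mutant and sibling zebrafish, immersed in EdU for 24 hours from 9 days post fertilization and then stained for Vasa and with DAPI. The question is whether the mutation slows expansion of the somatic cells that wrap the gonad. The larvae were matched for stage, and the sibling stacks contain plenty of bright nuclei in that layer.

Larval gonads and an EdU bath make me stop and ask which cells I am scoring. At about 8–13 days, germ cells can stay unlabeled while multiplying, however well their neighbors label. Labs differ on this, so for a germline question I would check against rising wild-type counts and use tyramide-amplified phospho-histone H3.

My target, though, is the soma. Those cells incorporate EdU from the water, and the sibling images show labeling in the very population I need. EdU is the right readout, and these stacks will do.

I will code the filenames to hide genotype, outline each gonad, and identify the Vasa-negative cells of the outer layer. Using DAPI, I will follow each nucleus through adjacent slices so that it is counted once. One EdU threshold will apply throughout.

Each gonad gets a value of 100 × EdU-positive somatic cells / all somatic cells in that layer. I will compare genotypes with larvae as the replicates and describe the result as the percentage that made DNA during the exposure. No extra staining is needed.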